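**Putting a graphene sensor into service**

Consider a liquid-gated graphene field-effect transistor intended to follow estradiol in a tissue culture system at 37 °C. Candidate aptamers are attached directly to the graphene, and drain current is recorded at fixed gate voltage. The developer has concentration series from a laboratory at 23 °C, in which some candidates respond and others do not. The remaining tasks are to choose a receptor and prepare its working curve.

Estradiol carries essentially no charge at physiological pH. The transistor therefore detects it mainly through movement of the aptamer's negative backbone relative to the surface. That movement is the difference between the free and bound conformations, and temperature changes the free one. A strand may draw inward on binding at one temperature, be already folded at another, and reach outward at a third. Ranking candidates at 23 °C can thus discard the best receptor or give the wrong sign for 37 °C. Resetting the baseline repairs neither error.

1. Retain all candidates, including the unresponsive ones. Test them in the culture medium at controlled temperatures such as 23, 30, 35, 37 and 39 °C. The 37 °C series matters most.
2. At each setting, wait for a stable current, then raise the concentration stepwise, allowing roughly 15 minutes or until the reading levels off. Run triplicates and a nonbinding sequence. Make amplitude comparisons on the same device.
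3. Record the change S with its sign. In graphene, direction also depends on which side of the charge neutrality point the device operates, so stay on one side throughout.
4. Fit S = Smax·c/(K + c) separately at each temperature, where c is concentration and Smax is a positive or negative plateau. The apparent dissociation constant K can exceed the solution value.
5. Select an aptamer with a reproducible dose response at 37 °C and no silent interval nearby. Abandon a sequence only if no usable temperature gives a signal.
6. Calculate unknowns below saturation from c = K·S/(Smax − S), using the fit obtained under culture conditions.
7. To learn whether a silent candidate binds, perform titration calorimetry at several temperatures. Binding enthalpy that barely varies with temperature suggests little shape change.

Direct evidence of reversal is limited to cortisol aptamers on hydrogel transistors in saline. The reasoning extends to graphene, but only the temperature series can establish whether, and where, a particular sensor reverses.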